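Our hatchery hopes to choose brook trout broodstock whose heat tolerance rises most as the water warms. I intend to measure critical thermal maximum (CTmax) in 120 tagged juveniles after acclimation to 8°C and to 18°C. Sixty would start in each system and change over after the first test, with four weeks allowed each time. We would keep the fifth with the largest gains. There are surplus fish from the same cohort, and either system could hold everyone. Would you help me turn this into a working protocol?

The main risk is that you select fish for the system they started in. Atlantic killifish acclimated and tested warm first have a CTmax roughly 1°C higher after a month of cold than those tested cold first, while their warm values are not detectably different. Their gain therefore looks smaller. I would not assume that trout at your temperatures do the same, but even a smaller shift could crowd your top fifth with cold starters. An even split offers no protection against that.

1. Set a tolerance now by asking how large an offset would change which fish you keep. You might choose a quarter of a degree.
2. Take about 30 surplus trout and divide them into two groups matched for size and family.
3. Leave one group at 8°C. Give the other four weeks at 18°C, a CTmax trial and four weeks at 8°C. Include the trial, since your candidates would experience it.
4. Test both groups from 8°C on the same days, with identical heating rates and endpoints.
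5. Calculate a 95% confidence interval for the difference in means. Accept the schedule only if the entire interval falls within your tolerance. A nonsignificant difference is not enough.
6. If it passes, proceed, include a temperature-by-order term in the analysis, and check the rankings within each starting group.
7. If it does not, my first attempt at a fix would be about eight weeks at 8°C for everyone, the cold test, about four weeks at 18°C and the warm test. Retest controls held at each constant temperature to detect changes from time or repeated trials.

Stretching the return to cold to six to eight weeks might also work, but you would have to show in surplus fish that the groups converge. Since one system can hold all 120, run the pilot now and make cold-first testing your fallback.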